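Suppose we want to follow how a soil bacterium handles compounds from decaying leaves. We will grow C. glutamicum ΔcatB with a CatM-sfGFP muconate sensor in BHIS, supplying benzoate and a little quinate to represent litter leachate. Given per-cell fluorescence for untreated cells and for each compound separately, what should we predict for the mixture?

Untreated cells give F_none. Benzoate adds F_A − F_none, and quinate alone gives F_B, expected to be background. If their contributions simply added, we would have F_AB − F_B = F_A − F_none. Dividing gives

E = (F_AB − F_B)/(F_A − F_none),

which equals 1 for independent contributions. In these cells, however, just 0.1 mM quinate amplifies the benzoate response, so E exceeds 1. Separate readings cannot supply F_AB. Measure all four conditions in replicate to obtain E, and delete qsuB when you need the benzoate response without this amplification.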